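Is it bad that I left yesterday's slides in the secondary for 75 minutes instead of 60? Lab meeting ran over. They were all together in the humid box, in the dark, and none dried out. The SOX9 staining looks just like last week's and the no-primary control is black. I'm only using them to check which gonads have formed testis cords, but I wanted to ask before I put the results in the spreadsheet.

Not at all, the slides are fine and you can put the results in the spreadsheet. An hour is a convenient convention for a secondary, and many protocols use anything from one to two hours at room temperature, so an extra 15 minutes is well within the normal range.

The main thing a longer incubation could do is raise the background a little, and your black no-primary control shows that it hasn't. The slides also stayed moist and dark, they all had the same treatment, and the SOX9 pattern matches last week's. Since you are scoring whether cords have formed, even a small change in brightness wouldn't alter your calls.

Score them as usual, looking for SOX9-positive Sertoli cell nuclei arranged in cords around the germ cells. If a gonad has positive cells but no clear cords, look at a couple of neighbouring sections before deciding, because a glancing cut can miss them.

Just record the actual 75 minutes in your notebook. There's no need to repeat anything, and if lab meeting threatens to run over again, the slides can safely wait in the humid box until you get back.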